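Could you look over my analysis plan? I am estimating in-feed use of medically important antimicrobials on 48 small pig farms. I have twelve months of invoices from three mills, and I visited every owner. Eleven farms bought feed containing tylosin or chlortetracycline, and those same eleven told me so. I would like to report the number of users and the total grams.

Your next request should go to the farms' veterinarians. A bag of premix sold at a clinic generates no mill invoice, and its buyer may never think of it as medicated feed. Your visits therefore cannot rule out users beyond the eleven.

First, get every attending practice's sales ledger and prescriptions for all 48 farms, including handwritten ones and earlier ones that remain valid. Ask owners again, specifically about outbreaks and clinic products stirred into feed.

Next, link each prescription to a mill delivery or clinic sale, calling it unfilled only when both are absent. Work backward from deliveries too, since some may lack a prescription. Your count is every farm with a purchase or reported use anywhere.

Then multiply kilograms of feed by mg/kg and divide by 1000 for grams. Where feed quantity is missing, use pigs × treatment days × daily intake, making sure those days are not just the prescription's validity period.

Dairy counts can miss about half the herds this way, but that figure is tentative and cannot correct yours. If the practices decline, write "at least eleven farms" and say that veterinary sales were unchecked.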